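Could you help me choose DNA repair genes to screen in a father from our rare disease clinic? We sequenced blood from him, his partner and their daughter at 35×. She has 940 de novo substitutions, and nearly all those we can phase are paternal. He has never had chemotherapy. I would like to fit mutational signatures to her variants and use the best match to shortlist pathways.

First check where those 940 variants lie. If most share one chromosomal segment, compare the father's heterozygosity there with other samples. A blood clone that deleted the segment would conceal alleles he passed on normally, producing convincing, paternally phased calls. You would then be fitting signatures to ordinary inherited variation and hunting for a defect without cause.

If he has lost heterozygosity there, drop the segment and compare what is left with the expectation for both parents' ages. Proceed to signatures and repair genes only if a genome-wide surplus survives.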